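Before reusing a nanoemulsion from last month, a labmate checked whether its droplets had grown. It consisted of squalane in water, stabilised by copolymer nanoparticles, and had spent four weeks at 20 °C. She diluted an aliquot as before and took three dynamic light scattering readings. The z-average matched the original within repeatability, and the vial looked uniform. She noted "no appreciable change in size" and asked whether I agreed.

Comparing z-averages is the usual check, and its weakness is that it can miss weeks of broadening when a slightly water-soluble oil, such as n-dodecane, undergoes Ostwald ripening. Her oil, however, is squalane. It is so insoluble in water that very little can pass between droplets in a month at room temperature, so that source of hidden growth is absent. Her unchanged reading is what this emulsion should give, and the routine comparison serves her purpose. I agreed that she should record the diameters with their repeatability and use the batch.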